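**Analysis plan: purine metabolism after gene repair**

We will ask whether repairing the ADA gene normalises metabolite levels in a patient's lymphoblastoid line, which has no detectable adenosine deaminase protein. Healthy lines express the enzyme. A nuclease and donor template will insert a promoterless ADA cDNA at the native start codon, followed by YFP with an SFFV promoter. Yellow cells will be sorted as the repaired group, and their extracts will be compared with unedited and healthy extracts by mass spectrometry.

The comparison requires that yellow cells contain the enzyme, which a separately driven reporter cannot guarantee. At SH2D1A in patient T cells, promoterless cDNA followed by EFS-driven GFP leaves about half the cells green with the missing protein, SAP, unrestored. That result does not establish what ADA will do. A similar failure here, however, would make us wrongly conclude that restoring the enzyme leaves metabolism abnormal.

A pilot will therefore precede sorting. Patient cells will receive donor with and without nuclease, alongside unedited and healthy controls. At about day five, we will measure YFP and stained ADA protein by flow cytometry.

If YFP is similar without nuclease, we will suspect unintegrated donor and measure later. If it requires nuclease but ADA is low, we will sort yellow cells for digital PCR, with one primer outside the homology arm and one in the cDNA. Rare correct junctions will mean fixing the targeting. Common ones will mean trying the design that works at SH2D1A, a P2A peptide link to the reporter with no internal promoter, and restaining.

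Mass spectrometry will begin once the two fractions match, depend on nuclease and show healthy ADA levels per cell.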